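The bridge between a mouse's brain hemispheres can look empty under an inherited fluorescent label, even while another pathway from the same class of neurons shines. A strong viral label can reveal fibres crossing it. The inherited label is probably too dim for scattered axons.

Or take sparse labelling, where a dilute driver vector turns on a fluorescent partner. The dilution used in the hippocampus can leave cerebellar Purkinje cells unlit, probably because their switching threshold is higher. In both cases, a strength adequate for one target makes another seem absent.

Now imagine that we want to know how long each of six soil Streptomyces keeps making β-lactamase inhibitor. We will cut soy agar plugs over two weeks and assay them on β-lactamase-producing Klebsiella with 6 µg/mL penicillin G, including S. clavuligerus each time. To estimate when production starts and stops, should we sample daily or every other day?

Either schedule records only the days when activity exceeds the plate's threshold. Our control is the shining pathway, our penicillin dose is the borrowed dilution, and low production is what stays dark. We could underestimate the duration, or miss a weak isolate's entire run, and extra sampling days would not repair it.

Unlike the microscopists, we have no label to strengthen. We increase the burden on the enzyme, which, when only partly inhibited, can probably still dispose of a little penicillin. Activity that gives nothing at 6 µg/mL can give a clear zone at 60, and the strong control will never tell you so.

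Sample every other day, then, including day 8, and spend the saved effort on matched plates at 0, 6 and 60 µg/mL. Verify even growth at 60, and report the span of penicillin-dependent zones separately for each dose.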